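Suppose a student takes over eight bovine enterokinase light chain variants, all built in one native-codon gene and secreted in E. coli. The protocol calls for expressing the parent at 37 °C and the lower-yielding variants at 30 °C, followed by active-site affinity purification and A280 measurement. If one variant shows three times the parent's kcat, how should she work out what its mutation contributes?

Question 1. Why is the threefold ratio not enough?

The proteins differ in expression temperature as well as sequence. Preparations of this hard-to-fold, disulphide-rich enzyme can differ severalfold in apparent kcat with temperature or codon usage, and native-codon genes often give higher values at 30 °C, though not for every variant. Binding the resin does not guarantee full activity after elution. Production might alter the functional fraction, or ordinary batch variation might be magnified by the fits. In either case, she could see this ratio without any benefit from the mutation.

Question 2. How should she check before remaking all eight variants?

Reproducibility between independent preparations is not established, so she should measure it. She purifies the parent from at least two separate cultures at each temperature. On one plate, she measures rate per amount of protein at a substrate concentration well below Km, and runs full curves to fit kcat and Km.

If the temperatures differ more than the replicates, the panel needs one expression temperature. If the replicates scatter widely, she must improve preparation and quantification first. If kcat and Km move in step while low-substrate activity holds steady, she should report kcat/Km.

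Question 3. What must she do before crediting the mutation?

Whatever that check shows, she makes the parent and the promising variant with the same coding background, temperature, host, induction and purification, in at least two independent preparations each. She compares kcat and kcat/Km against the spread between those preparations. Where possible, she titrates active sites and uses kcat = Vmax/[active sites], which corrects for inactive protein but not for Km shifts or poor fits. She then repeats the pair at the other temperature, because even matched ratios can reverse.

She should credit the mutation if its advantage exceeds the spread at both temperatures. Otherwise, she should report the difference as unconfirmed or specific to one condition.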